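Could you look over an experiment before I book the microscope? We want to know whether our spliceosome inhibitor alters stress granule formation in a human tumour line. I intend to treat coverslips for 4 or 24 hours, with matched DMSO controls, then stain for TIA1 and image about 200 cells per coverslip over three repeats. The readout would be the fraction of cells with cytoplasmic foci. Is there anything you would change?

Double the coverslips and give half of each group 0.25 mM arsenite for the last 30 minutes. Without stress, your controls will have almost no granules, and you could not see a block. Isoginkgetin and prolonged pladienolide B both nearly eliminate arsenite granules in U2OS cells, so look for the same with your compound.

Check that most DMSO cells respond to arsenite, and adjust the dose if they don't. Keep both times and add granule area, since shorter treatment may only shrink granules.

If the inhibitor alone produces foci, TIA1 cannot identify them. Stain for eIF3b, eIF4B and RPS6, and separately test cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM), alongside arsenite controls. Madrasin's noncanonical puncta lack those markers and withstand both drugs. Read the tests as a set.

Follow up any suppression with SF3B1 siRNA for 72 hours and a thapsigargin challenge (1 μM, 1 hour). Agreement supports the finding without proving that your drug acts through splicing. Base your main conclusion on the comparison between the two stressed groups.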